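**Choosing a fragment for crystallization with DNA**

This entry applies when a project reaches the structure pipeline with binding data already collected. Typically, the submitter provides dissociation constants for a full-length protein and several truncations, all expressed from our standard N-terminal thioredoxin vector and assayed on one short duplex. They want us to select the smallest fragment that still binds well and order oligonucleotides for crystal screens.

Most people would first discard the weak binders, but that can eliminate good fragments.

1. Remove thioredoxin from every construct, including full-length, or move it to the other end. A common tag can leave intact protein unharmed while blocking a fragment's only remaining DNA contact.
2. Remeasure on 20, 40 and 60 bp duplexes, because short DNA can make a useful domain seem dispensable.
3. Divide each fragment's KD by the matching full-length KD, since either change may reorder the candidates.
4. Choose boundaries and DNA together, favouring untagged results because they reflect the protein itself.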